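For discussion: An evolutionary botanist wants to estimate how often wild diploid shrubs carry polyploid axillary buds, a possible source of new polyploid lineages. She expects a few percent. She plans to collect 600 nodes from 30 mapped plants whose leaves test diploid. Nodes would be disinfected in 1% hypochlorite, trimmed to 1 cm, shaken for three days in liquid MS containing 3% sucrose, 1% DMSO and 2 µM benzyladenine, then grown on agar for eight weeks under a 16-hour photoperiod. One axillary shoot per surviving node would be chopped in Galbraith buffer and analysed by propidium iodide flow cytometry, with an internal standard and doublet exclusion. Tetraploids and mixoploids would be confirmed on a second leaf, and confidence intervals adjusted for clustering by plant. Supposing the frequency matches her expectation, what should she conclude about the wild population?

Between the wild bud and the cytometer lie more than eight weeks of growth in culture, and the measured leaves may consist almost entirely of cells produced there. A few percent of 600 nodes is roughly 12 to 24 shoots, before losses. Even a low rate of chromosome doubling after collection could supply much of that count.

The medium contains no deliberate doubling agent, the benzyladenine dose is modest, and organised axillary meristems are usually stable. I would not assume that 1% DMSO induces polyploidy either. However, usually stable is insufficient when the signal is this rare. Wounding and cytokinin can also recruit adventitious shoots beside the bud, sometimes from stem cells that have already duplicated their genomes. Diploid leaves on the parent establish its background ploidy but cannot date a doubling event.

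The measurement itself is less troubling. An internal standard and doublet exclusion address staining shifts and clumped nuclei. A second leaf confirms persistence, although doubling early in culture would pass that test too. Mixoploid calls are weaker, because dividing or endoreduplicated cells can give a 4C peak in both leaves. Losses could also work the other way: polyploid buds may die more often, or diploid cells may outgrow a polyploid sector. The observed frequency is therefore not even a secure upper limit.

She should conclude that a few percent of surviving cultured shoots score as polyploid, with a real risk that this misrepresents wild buds. I am confident the design cannot separate the origins, though unsure how much culture contributes. I would add one comparison, forcing a similar number of buds on the same shrubs by pruning just above them, then testing shoots that visibly emerge from those existing buds, using leaves of matched age. A similar frequency there would support polyploidy already present in the wild, whereas a much lower one would implicate culture. Neither outcome alone would show that such buds found new lineages.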